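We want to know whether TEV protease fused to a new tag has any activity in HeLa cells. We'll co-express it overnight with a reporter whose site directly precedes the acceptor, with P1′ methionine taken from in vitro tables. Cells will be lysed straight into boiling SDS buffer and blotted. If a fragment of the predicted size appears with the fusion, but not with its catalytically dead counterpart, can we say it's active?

Most people would worry about cutting after lysis, but boiling SDS stops the enzyme at once.

What catches my eye is a test-tube rule applied inside cells. Expectations moved between settings tend to promise the original performance. Here a neighbouring folded domain, probably by limiting access, can leave most sites uncut overnight, and methionine can nearly eliminate cleavage. That may well happen to your reporter.

To mislead you, though, it would need a conclusion that depends on how much was cut, or on seeing nothing. You are asking whether any activity exists, given a positive result. Poor cleavage can weaken a band, but it can't create one that requires an intact active site.

So yes, that result would show activity. Use the reporter as it is, load the active and dead samples equally on one gel, and report that the fusion cleaves in cells.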